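When testing whether salt affects pectin methylesterase (PME), equal activity in extracts from treated and untreated plants doesn't mean no effect. Arabidopsis seedlings given 100 mM NaCl show no detectable change in extractable activity over 3–24 h. Yet 100 mM NaCl or NaNO₃ in the assay gel strongly raises measured activity, and water-soluble pectin from salt-treated seedlings gives stronger antibody signals for partial de-esterification.

Salt is a known stimulator of plant PME in vitro, and the gel effect needs no new enzyme. One possible explanation for the mismatch is that salt also stimulates existing PME in the plant, and extraction removes the stimulus. Alternatively, salt could make already de-esterified pectin easier to extract, and widen assay halos partly by easing enzyme diffusion. Either way, add two measurements to the extract comparison.

**Put the salt in the gel.** Split an untreated extract across gels supplemented with water or 100 mM NaCl. Match buffer volumes and include boiled extract on each. Extraction buffer with 500 mM KCl works, though avoiding NaCl isn't an established requirement. A workable gel contains 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ at pH 7.0, so it already holds 100 mM sodium. Load 5 µg protein, incubate overnight at 37°C, stain and compare halo areas.

**Examine the wall.** Boil 2–3 mg of alcohol-insoluble residue from treated or untreated plants twice, each time for 1 h in 250 µL water. Pool each sample's supernatants and dot-blot 5 µg sugar, with controls de-esterified in Na₂CO₃ at pH 11. Probe with 2F4, backed by LM18 or JIM5. The 2F4 antibody needs calcium; 20 mM Tris-HCl at pH 8.2 with 0.5 mM CaCl₂ and 150 mM NaCl works. Its signal rises within 1 h of treatment and is clearer at 24 h. Don't rely on LM19, which barely responds, or LM20, which shows no change. These blots report on one soluble fraction, rather than overall methylesterification.

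Either 5 mM CaCl₂ or 50 µM epigallocatechin gallate (EGCG) lowers activity when in the gel, and weakens the salt-induced 2F4 signal in seedlings. This favours a role for PME, although neither is specific. Extracts from EGCG-treated seedlings show no detectable inhibition.

Whether the pattern holds in other species, with non-sodium salts or in assays at acidic wall pH isn't established, so check your own system. Differing halos show that your assay is salt-sensitive; matching ones don't exclude a wall change. Read the ordinary comparison as extractable activity only, and examine wall pectin before concluding that salt has no effect.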